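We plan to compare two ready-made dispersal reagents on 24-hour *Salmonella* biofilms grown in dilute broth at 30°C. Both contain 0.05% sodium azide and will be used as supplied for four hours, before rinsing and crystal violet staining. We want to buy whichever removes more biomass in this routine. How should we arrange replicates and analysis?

An inhibitor at that level may leave considerable activity, much as a repressed T7 promoter keeps turning out some product. These biofilms need around 6% azide for two hours to shut down, so your cells may well help with their own removal. That would mislead anyone claiming that a reagent works without metabolism.

Your decision, however, concerns total removal by each product as supplied, and removal counts whichever way it happens. Leave the azide as it is. Start with three independent cultures, putting both reagents and untreated controls in replicate wells on every plate. Subtract blanks, calculate percent biomass remaining, and compare the products pairwise by culture.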